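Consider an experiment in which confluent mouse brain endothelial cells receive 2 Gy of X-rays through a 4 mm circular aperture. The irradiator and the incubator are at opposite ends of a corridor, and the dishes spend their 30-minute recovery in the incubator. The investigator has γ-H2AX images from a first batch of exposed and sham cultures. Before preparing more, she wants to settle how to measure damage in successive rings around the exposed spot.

Damage outside an irradiated patch appears to depend on a signal that cells regenerate and pass onward. Carrying a dish probably dilutes the messengers sustaining this relay more than it improves their delivery. The first batch therefore probably reads low, even millimetres out. Shams cannot reveal the loss, having no radiation-induced signal.

For the next batch, add any drugs beforehand and leave dishes warm and still in the irradiator, in the same medium, until fixation. Outline the spot at two thirds of maximum intensity on radiosensitive film placed underneath, and confirm that a barely detectable dose produces no response. For each ring, compute 100 × positive nuclei / total nuclei, minus the sham percentage, checking the scoring at high magnification.

If the corridor trip must remain routine, run moved and stationary dishes with separate shams and identical fixation times. The bias is the stationary excess minus the moved excess across preselected rings. Support for this effect is narrow and supplies no general correction factor. Without your own comparison, report transported values as probable underestimates.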